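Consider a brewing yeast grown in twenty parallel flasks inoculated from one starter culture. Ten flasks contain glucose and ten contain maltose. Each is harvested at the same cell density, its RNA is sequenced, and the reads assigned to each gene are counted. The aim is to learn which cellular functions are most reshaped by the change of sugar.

A gene's count varies for two reasons. Sampling reads contributes a variance equal to the mean μ, while differences between flasks contribute αμ², where α is the dispersion. Thus σ² = μ + αμ².

Gene-set enrichment analysis (GSEA) normally scores genes by SNR = (μ1 − μ2)/(σ1 + σ2). Writing the two means as fμ and μ, for fold change f, and dividing through by μ gives

SNR = (f − 1)/[√(f/μ + αf²) + √(1/μ + α)].

Abundance drops out only when μ is well above 1/α, where the score approaches (f − 1)/[(f + 1)√α]. For a doubling at α = 0.1, that ceiling is about 1 and is nearly reached by 100 reads. At α = 0.001, it is about 10 and takes thousands of reads to approach.

It follows that, in closely matched flasks, a few abundant changed genes can dominate a weighted set score. Permuting flask labels cancels their mean differences, so the null lacks comparable extremes. Sets with no surplus of changed genes then look enriched. Replicate number appears nowhere in the formula, so adding flasks cannot remove the dependence.

This reasoning leads to a procedure.

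1. Estimate α for each gene from raw counts in edgeR.
2. Calculate SNR on median-of-ratios normalized counts, and boxplot it in successive 1,000-gene bins of mean count. Sustained widening beyond a few tens of reads establishes the bias, and decides borderline dispersions.
3. Where it appears, discard the magnitudes. Order all expressed genes by signed SNR and apply preranked GSEA with the unweighted statistic and gene-set permutation. Where spread is constant and α mostly exceeds 0.1, label permutation remains defensible.
4. Examine whether significant sets rest on a few abundant leading-edge genes. Random sets of equal size should almost never pass a 0.05 false discovery rate.

Gene-set permutation assumes independent genes. Real correlation inflates its significance, undetected by random sets, so its overall superiority is unproven. Corroborate central results with camera, which accounts for correlation.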